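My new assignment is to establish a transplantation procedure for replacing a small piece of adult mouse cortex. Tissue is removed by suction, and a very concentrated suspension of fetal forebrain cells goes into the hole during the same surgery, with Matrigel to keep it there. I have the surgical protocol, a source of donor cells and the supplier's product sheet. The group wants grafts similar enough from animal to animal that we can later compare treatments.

The decision that deserves most thought is the dilution. General advice puts a firm gel at 3-4 mg/mL or more, and it would be easy to add extra for insurance. In a confined space crowded with cells, that can backfire. Matrigel-to-medium ratios of 1:2 or 1:3 are prone to variable grafts that fail to meet the host.

So my starting point is 1:4, kept cold, with about 500,000 cells/µL. Typical stock then gives roughly 2 mg/mL, which is probably under the guideline but enough to set here. I should write down the lot concentration, because ratios transfer imperfectly.

Bleeding must stop before I fill. The volume is π × radius² × depth, plus around 0.5 µL for absorption. I will allow up to half an hour before sealing, since liquid at ten minutes may just need longer.

Support for this recipe is limited, and experience elsewhere is mixed. I'll bracket it with 1:3 and 1:5, then examine two-week grafts for size, consistency and host contact. Vessels get their own comparison against the intact side, as 1:5 may trade size for blood supply.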